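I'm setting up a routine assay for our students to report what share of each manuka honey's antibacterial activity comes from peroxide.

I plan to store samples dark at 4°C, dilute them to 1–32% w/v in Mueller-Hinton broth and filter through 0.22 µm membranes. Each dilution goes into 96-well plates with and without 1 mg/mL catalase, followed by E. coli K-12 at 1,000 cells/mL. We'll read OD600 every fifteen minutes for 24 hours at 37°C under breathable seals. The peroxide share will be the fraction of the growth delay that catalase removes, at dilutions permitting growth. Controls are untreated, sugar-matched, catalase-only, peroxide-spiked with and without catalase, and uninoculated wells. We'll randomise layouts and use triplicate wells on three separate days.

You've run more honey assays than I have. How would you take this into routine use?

The peroxide in this assay mostly does not exist in the jar, because glucose oxidase makes it after dilution. I therefore need the enzyme to reach the wells. Cold, dark storage protects it, but filtration could remove some through membrane binding or retention of honey colloids. Manuka often has little activity to begin with, so losses could turn a small share into an apparent zero. Spiked peroxide would not reveal this, since it bypasses the enzyme.

Once formed, peroxide can be consumed by broth or bacteria. The small inoculum limits bacterial scavenging, and breathable seals supply oxygen for continued production. Any peroxide arising in the broth itself could delay so few cells, but the untreated and catalase-only wells expose that. Sugar-matched and uninoculated wells cover osmotic effects and honey colour.

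Then I ask what else catalase might remove. Manuka's main antibacterial agent, methylglyoxal, reacts with arginine, lysine and cysteine in proteins. At 1 mg/mL, catalase supplies roughly 1 mM of these residues, comparable to the methylglyoxal in a 10% dilution of strong honey. The broth already contains far more amino groups, so I doubt simple trapping dominates. However, methylglyoxal reacting with amino acids can itself generate peroxide. Either route would let catalase shorten a methylglyoxal-driven delay, which students would credit to the honey's own peroxide production. None of the listed controls separates these possibilities. Conversely, methylglyoxal could damage catalase, but such a large excess should retain enough activity.

I would adopt the assay with two precautions. First, I would include sugar-matched wells containing methylglyoxal at honey-equivalent concentrations, with and without catalase, and withhold a peroxide share wherever their rescue approaches that seen with honey. Second, I would compare peroxide production in filtered and unfiltered dilutions once, choosing a low-binding membrane that preserves it. I am only moderately sure either artefact will be appreciable, but both could rival the small signal expected from manuka, and both are cheap to check before teaching begins.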